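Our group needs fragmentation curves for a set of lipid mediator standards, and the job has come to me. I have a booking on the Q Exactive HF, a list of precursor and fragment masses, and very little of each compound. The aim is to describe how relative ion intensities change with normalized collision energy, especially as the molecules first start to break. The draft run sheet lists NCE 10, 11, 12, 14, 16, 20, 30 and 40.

Five of those eight settings may buy me the same spectrum. Mediator intensities on the HF are often level until roughly NCE 18, even for fragile compounds. That would leave only four distinct energies, too few for a four-parameter curve.

I will start each standard with replicates at 10, 18 and 20. Agreement between 10 and 18, within scatter, lets me skip everything between them. Disagreement means I need lower points after all. If all three match, I must look further up. The value 18 rests on one instrument and one compound family, so it needs this check.

If it holds, my sheet becomes 10, 18, 20, 22, 24, 27, 32 and 40. That leaves one point inside the flat stretch and concentrates effort just beyond it.

I will extract ions within 5 ppm, normalize to each scan's total, fit each ion without the points below the edge, and inspect the residuals. I will quote predictions only above that edge. If a fragment already beats its precursor on the plateau, its crossover stays unresolved.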